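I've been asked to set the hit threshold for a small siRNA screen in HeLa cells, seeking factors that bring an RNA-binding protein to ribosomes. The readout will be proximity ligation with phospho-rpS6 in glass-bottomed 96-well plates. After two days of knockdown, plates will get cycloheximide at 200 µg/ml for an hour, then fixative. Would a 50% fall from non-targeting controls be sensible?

A threshold presumes that my controls are normal, yet every well undergoes a substantial treatment while still alive. Cells can change in response before I ever look. BeHAPe cells, a human line used in electrical recording, bleb just from resuspension in fresh medium, probably because of an incidental mutation. My equivalent is the inhibitor. If it pushes controls towards background, there will be little left for an siRNA to remove, and I'll miss real factors.

This regimen can in fact disrupt the association it is supposed to preserve. For the single protein documented, it sharply cuts dots and induces eIF2α phosphorylation, probably reflecting stalled initiation. Switching to emetine invites the same trouble. I'll run a control plate with vehicle and with 100 µg/ml cycloheximide for 15 minutes, using knockdown of the protein itself as background. The short pulse should retain nearly all the signal and leave eIF2α phosphorylation unchanged on a blot. Once it does, I'll set the threshold from that plate's range and scatter.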